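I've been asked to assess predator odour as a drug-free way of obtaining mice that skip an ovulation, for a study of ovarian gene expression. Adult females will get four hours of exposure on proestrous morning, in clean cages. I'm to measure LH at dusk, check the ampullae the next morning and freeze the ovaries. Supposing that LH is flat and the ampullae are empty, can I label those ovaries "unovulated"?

What bothers me is the gap between provoking the animal and looking. A response that is over quickly can read later as no response. Macrophage workers meet this when they discard the first day's medium: the burst of inflammatory cytokines goes with it, and later medium makes different subtypes seem alike.

My ampulla gets emptied too, by ordinary transport. I could therefore put ovaries that have already ovulated into the wrong expression pool. Indeed, a minority of stressed mice with just these negative findings have oocytes further along, apparently released early, for unknown reasons. I don't know whether odour does this, so I can't justify the label yet.

I'll take both oviducts intact 16 to 17 hours after the expected LH peak, and tease them open end to end whenever the ampullae are empty. I'll log oocyte count and location against each ovary, and reserve "no ovulation detected" for mice with nothing anywhere in either tube.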